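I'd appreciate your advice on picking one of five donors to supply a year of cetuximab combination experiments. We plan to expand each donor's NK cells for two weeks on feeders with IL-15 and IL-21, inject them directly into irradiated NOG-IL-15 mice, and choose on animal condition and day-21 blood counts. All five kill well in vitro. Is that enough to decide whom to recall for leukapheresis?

Rest the cells before you rank the donors. Fully activated NK cells can trigger sharp, donor-dependent weight loss in the first 48 hours, even after washing. You might reject your best donor over something preventable.

Expand all five with cells to spare. Two days before dosing, wash them and return them to culture at a million per mL in RPMI plus 10% serum, omitting cytokines from then on. Staining before and after should show CD69 going down, with viability, CD16, NKG2D and NKp46 maintained. Inject ten million washed cells intravenously, four days after 0.9 Gy. Host IL-15 takes over from there, with no apparent cost to persistence or antibody-dependent activity.

Take starting and daily weights, observe your humane limits, and sample plasma early for human IFN-γ. Among donors with stable weights and little IFN-γ, favor strong day-21 human CD45⁺CD56⁺ counts and retained CD16. Experience with resting is narrow and its ideal length is unsettled, so retry a promising donor with four days before excluding them.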